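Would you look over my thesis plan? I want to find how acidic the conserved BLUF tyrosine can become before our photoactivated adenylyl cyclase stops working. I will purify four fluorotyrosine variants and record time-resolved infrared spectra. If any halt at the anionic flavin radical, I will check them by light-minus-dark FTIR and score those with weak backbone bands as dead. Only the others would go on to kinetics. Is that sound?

Backing up one infrared method with another is the customary route, but both can miss a working enzyme. In vitro, OaPAC containing 2,3-difluorotyrosine at position 6 would fail your screen, although its efficiency in continuous light approaches wild type. Nobody has established why. More acidic analogues there look similarly stalled and have no detectable activity, so your screen could misplace the very boundary you want. Do not assume OaPAC's boundary for another protein, either.

Assay all four, plus wild type and a no-enzyme control, with saturating ATP in darkness and steady blue light. Use 1 μM protein and read pyrophosphate release through coupled NADH oxidation at 340 nm. Titrate ATP for those that work, then tabulate kcat, KM and absolute dark rates, because efficiency alone can conceal reduced turnover.

Look for a small flavin red shift under sustained light as well, though its record as a predictor is slim.

Revise the plan so that the cutoff falls where activity becomes indistinguishable from the blank while wild type still responds.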